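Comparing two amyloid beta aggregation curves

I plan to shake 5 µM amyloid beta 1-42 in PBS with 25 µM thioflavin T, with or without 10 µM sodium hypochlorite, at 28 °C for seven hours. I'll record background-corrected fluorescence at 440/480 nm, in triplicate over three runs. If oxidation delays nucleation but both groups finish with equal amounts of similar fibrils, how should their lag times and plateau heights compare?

Lag time reflects how quickly enough fibrils form to give detectable thioflavin T fluorescence, whereas plateau height reflects the final fibril mass and its fluorescence per unit mass. Delaying nucleation changes the first without necessarily changing the second.

One possible complication is that hypochlorite could attack the dye and lower the plateau independently of aggregation. However, there are only two oxidant molecules per peptide. Met35 rapidly consumes about half, and the peptide's histidines, amino groups and tyrosine compete for the remainder. Even if the remaining 5 µM destroyed dye one for one, about 20 µM would survive, still a fourfold excess over peptide. A large fall in signal would require much greater depletion, so any effect should be small. Altered dye binding is also unlikely to matter much, given that the fibrils are stipulated to be similar.

The other consideration is the seven-hour window. Shaken amyloid beta 1-42 at 5 µM can reasonably finish aggregating within hours, but a strongly delayed sample might still be rising at the last reading. That would be visible in the trace and would call for a longer run before assigning a plateau.

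The hypochlorite-treated sample should therefore show a longer lag, with its curve shifted to the right, and then reach approximately the same plateau height as the untreated sample. Its half-time should also be later, while the steepness of the rise will depend on whether elongation and secondary nucleation are affected too.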